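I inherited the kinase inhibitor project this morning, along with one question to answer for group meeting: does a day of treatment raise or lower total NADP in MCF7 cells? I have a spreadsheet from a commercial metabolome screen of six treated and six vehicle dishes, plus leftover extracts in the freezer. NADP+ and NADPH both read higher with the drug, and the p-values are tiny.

I am tempted to answer "raises", but nothing says this screen was validated for these unstable cofactors. If the drug changes how well they survive in extracts, both peaks could point the wrong way with excellent statistics. I have no good evidence on how common that is, so I need to measure.

Today I can look at nicotinamide riboside and the pentose phosphate intermediates. A mismatch would worry me, though a match would prove nothing.

Could I rerun the leftovers with standards? No, whatever decayed is gone. I need five fresh wells per arm, plus protein and spike wells.

Extraction matters most. I will pull off the medium, immediately add cold 40:40:20 acetonitrile:methanol:water with 0.1 M formic acid, and time three minutes on ice. Then each 100 µL gets 9 µL of 15% ammonium bicarbonate, before the acid ruins the NADPH. A cold spin and targeted LC-MS follow that afternoon, with new curves for each form.

Separate spikes at extraction will show me conversion and recovery, calculated as (spiked − unspiked) / added. If the arms differ far less in recovery than in summed moles per protein, I will report that direction, noting any conflict with the screen.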